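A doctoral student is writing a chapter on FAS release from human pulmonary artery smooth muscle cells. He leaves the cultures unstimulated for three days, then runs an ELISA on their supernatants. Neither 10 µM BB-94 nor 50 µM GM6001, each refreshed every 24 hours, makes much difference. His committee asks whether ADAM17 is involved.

**1. What would most people try first, and why is it insufficient?**

Most would repeat the inhibitors, perhaps at higher doses, and then answer no. However, ADAM17-dependent release over several quiet days can persist under both compounds. Incomplete inhibition or an inaccessible cleavage site might explain this, but neither the mechanism nor its generality is established.

**2. Which experiment would answer the committee?**

He should make stable knockdowns with at least two lentiviral shRNAs, including non-targeting, empty-vector and untransduced controls. Western blots must show depletion when the 72-hour collection begins and ends. Using supernatant FAS per cell, he computes 1 − (knockdown ÷ non-targeting control) over three or more biological replicates and two isolates. Alongside, he should express each of TIMP-1, TIMP-2 and TIMP-3 against empty adenovirus, measuring caspase-3 to detect toxicity.

**3. How should he read the outcome?**

If both hairpins cut release, ADAM17 contributes, possibly indirectly. An effect of TIMP-3 alone adds support, although it inhibits other proteases too. He can dismiss a major role only if thorough depletion changes nothing and the confidence interval rules out an important decline.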